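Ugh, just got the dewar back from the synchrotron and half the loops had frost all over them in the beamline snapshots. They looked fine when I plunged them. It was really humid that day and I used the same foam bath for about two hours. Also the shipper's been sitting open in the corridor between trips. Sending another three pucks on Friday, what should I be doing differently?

The two-hour-old bath is the likeliest culprit. On a humid day, open nitrogen collects ice that sticks to loops as they pass through it. The open shipper may have added to that, since a cold one condenses water, which also spoils its hold time.

1. Start drying the shipper today. Let it warm fully, drain any water and leave it somewhere dry for at least a day or two. Charge it the day before shipping, topping up until it stops absorbing nitrogen, and compare its weight with the manufacturer's charged figure. If it won't be dry in time, borrow one.
2. Change the bath every 20 to 30 minutes, or as soon as you see specks or cloudiness. Alternate two foam dewars so you always refill a dry one, and keep the lid on between crystals.
3. Use fresh nitrogen from a dry transfer dewar, and don't pour in the dregs.
4. Start with completely dry pucks and pins, and swap or dry the tools whenever they frost. A hairdryer helps.
5. Work in the driest room that is ventilated well enough for nitrogen, away from draughts, and avoid breathing over the bath.
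6. Keep loaded pucks submerged, and move each into the shipper or clean storage as soon as it's full. Replace the shipper's own loose-fitting plug immediately, and never seal it. Between trips, dry it out and then store it capped.

Your snapshots can help confirm the cause. Fluffy ice on a clear drop is surface contamination, and if the later pins were worse, that points to the bath. Opaque drops suggest poor cryoprotection or warming, so in that case check the shipper's hold time and test your cryoprotectant in an empty loop.

If any still arrive frosted, ask the beamline staff to rinse them with liquid nitrogen, which usually removes surface ice. The crystals underneath are often fine, so keep any from the last trip that stayed cold.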